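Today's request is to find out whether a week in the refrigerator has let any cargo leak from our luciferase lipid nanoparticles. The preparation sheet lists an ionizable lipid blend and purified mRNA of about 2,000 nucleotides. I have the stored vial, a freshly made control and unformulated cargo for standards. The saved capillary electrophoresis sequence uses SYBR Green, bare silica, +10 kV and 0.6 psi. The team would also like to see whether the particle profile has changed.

Whether free nucleic acid separates from stained particles in these traces depends on the cargo. Plasmid runs together with its particles under positive voltage and pressure, whereas free mRNA gives its own peak. If these vials held DNA, I would coat the capillary to suppress electroosmotic flow and start at −10 kV with 0.6 psi.

The sheet says mRNA, so the saved sequence stays. It also suits the team's second question, because normal polarity shows particle subpopulations that reversed polarity would blur.

I'll stain the stored and fresh samples identically and run them in one session with matrix-matched mRNA standards. A spike of unformulated cargo will locate the free peak. I'll convert its area to concentration and correct for dilution, rather than taking its share of the whole trace, since enclosed cargo is shielded from the dye. Disrupted aliquots with their own standards will supply totals, giving percent free as 100 × free / total. Then I'll compare the two vials and overlay their particle profiles.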